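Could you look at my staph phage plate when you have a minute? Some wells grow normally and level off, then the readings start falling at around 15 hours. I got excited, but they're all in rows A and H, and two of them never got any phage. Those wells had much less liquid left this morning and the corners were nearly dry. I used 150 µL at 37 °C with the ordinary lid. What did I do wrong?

That is almost certainly evaporation. Rows A and H are on the edge, where wells dry fastest, and the fall in two wells without phage means you can't read it as lysis. As a well dries, the meniscus changes and cells get deposited away from the light path, so the reading can drop. You didn't do anything careless, as an ordinary lid often can't protect the edges overnight at 37 °C.

Next time, use only the inner 60 wells, raise the volume to 200 µL, and fill all the outer wells, including columns 1 and 12, with 200 to 250 µL of sterile broth or water. Tape around the lid, leaving a couple of small gaps for air, and check that the plate still sits flat in the carrier. Keep the shaking moderate so that nothing splashes, and scatter the replicates and no-phage controls so that position can't mimic a treatment effect. If the reader can hold the lid a degree or two warmer than the plate, use that to prevent fogging.

If you need all 96 wells, or the inner ones still lose liquid, try an optically clear, gas-permeable seal or a plate with a water moat. A seal can change aeration, so use the same covering for every run you compare. You can test the setup overnight with plain broth and measure what remains in a few edge and centre wells with a pipette, aiming for less than about 10% loss in the wells you will use.

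This run is probably still partly usable. Exclude the whole perimeter, and keep the inner wells if their volumes look normal and you have no-phage controls among them. Real lysis would show as a drop or suppressed growth in phage wells that are still full, while their controls stay cloudy. Any treatments that were only on the edge will need repeating.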